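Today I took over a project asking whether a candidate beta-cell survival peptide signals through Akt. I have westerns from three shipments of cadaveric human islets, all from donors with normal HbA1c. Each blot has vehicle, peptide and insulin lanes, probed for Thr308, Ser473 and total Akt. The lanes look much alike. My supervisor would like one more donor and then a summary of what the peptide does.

Blots like these come from tissue that has been digested out of a pancreas, purified, shipped and cultured. That history may keep mTOR/S6K1 running, suppressing IRS proteins so that insulin and IGF-1 scarcely reach Akt. A normal HbA1c doesn't exclude this. With the insulin lane flat, I can't yet call the peptide inactive.

Donor four therefore needs a control that releases the feedback. Following a night in CMRL-1066 with 10% serum, 150 islets per condition will spend 90 minutes in vehicle, IGF-1 at 100 ng/mL, MSDC-0160 to restrain mTOR, or IGF-1 plus MSDC-0160. Of 10, 20 and 50 µM, I'll retain the least that convincingly raises both sites above ligand alone, using phospho/total Akt scaled to vehicle. Reduced S6 phosphorylation will tell me the drug acted.

I'll also add a peptide-plus-IGF-1 lane, since the old layout could have hidden a sensitizing effect.

Reports are inconsistent, so I must verify the rescue here, alongside starved islets given a quick IGF-1 pulse. The summary waits until a control works.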